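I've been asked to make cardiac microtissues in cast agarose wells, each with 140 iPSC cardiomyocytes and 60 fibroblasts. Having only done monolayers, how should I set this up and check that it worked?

Seed both cell types as one mixed suspension and let them assemble. Cast sterile 2% agarose with microwells around 400 µm wide, equilibrate in two changes of medium, and flush out any bubbles.

Start with beating cardiomyocytes, ideally over 80% troponin T positive. Dissociate both populations gently, count live cells, and mix 70:30. Multiply by the microwell count, so 100 microwells need 14,000 cardiomyocytes and 6,000 fibroblasts. RPMI/B27 with insulin works well, with 5 to 10 µM Y-27632 for the first 24 hours to aid survival.

Remix before loading each gel, allow 20 to 30 minutes for settling, then add medium slowly down the wall. Half-change it every two days by pipette, because an aspirator easily takes the tissues too.

Photograph after seeding to check even loading. Demolding can leave rough walls that trap cells for days, so even a compact tissue may start with fewer than 200. The next day, image several microwells per batch from rim to bottom. If cells are stranded, subtract them from the number delivered and report both seeded and starting counts.

Expect compact spheres roughly 100 µm across within three days, and beating usually within a week. Record diameters and videos at 37°C, since cooling slows beating. Use a spare gel for live/dead staining and another for troponin T and vimentin to see both populations.

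Loose aggregates usually mean poor viability, so shorten the dissociation first. A cardiomyocyte-only gel is a useful control, because if it beats and the mixture doesn't, you should suspect excess fibroblasts.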